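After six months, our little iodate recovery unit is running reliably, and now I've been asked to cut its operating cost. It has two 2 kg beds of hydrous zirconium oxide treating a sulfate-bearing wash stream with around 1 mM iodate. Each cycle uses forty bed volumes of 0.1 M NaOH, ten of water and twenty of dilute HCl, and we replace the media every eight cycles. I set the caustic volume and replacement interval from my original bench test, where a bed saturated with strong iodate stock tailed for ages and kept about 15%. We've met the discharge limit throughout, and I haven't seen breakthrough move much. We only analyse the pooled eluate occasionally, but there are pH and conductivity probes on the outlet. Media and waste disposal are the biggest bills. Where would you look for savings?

I'd look first at media life, then caustic volume. Both were set by a bed saturated with strong iodate, which leaves a residue that resists caustic. At 1 mM with sulfate competing, the oxide binds much less iodate but usually releases nearly all of it, possibly because sulfate keeps iodate off the sites that hold it irreversibly. So the 15% probably doesn't apply to your beds, and your steady breakthrough already argues against losing that much each cycle.

Keep one bed in service beyond eight cycles, with the regeneration unchanged and the other bed as backup. Track volume to breakthrough, iodate recovered and pressure drop, and replace on performance, say when capacity falls to 80% of normal or your discharge margin gets tight. Reaching sixteen cycles would halve both media purchases and spent media disposal.

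On the next normal regeneration, collect the caustic in two bed volume fractions and measure iodate by iodometric titration. Compare the total with what you loaded, using a bed past its first cycle, since fresh media can return less. If nearly everything is out by ten bed volumes, try fifteen for several cycles, checking early leakage as well as breakthrough. Log the probes alongside, but don't use them alone as the stripping endpoint, because they mostly see hydroxide and can level off while iodate is still eluting.

If there really is a long tail, try a slower flow or a 30 to 60 minute soak. You can also save the lean final portion as the first caustic of the next cycle, which cuts waste even if the full forty volumes prove necessary. Watch for sulfate and carbonate building up.

The probes are well suited to trimming the other steps. End the water rinse when conductivity levels off, and the acid when outlet pH matches the incoming acid and holds after a short pause. Acid demand may fall less than you expect, since much of it goes into reprotonating the oxide, which is what restores capacity.

Change one thing at a time, and check your disposal tariff first. If you pay by volume, keeping the rich eluate separate from the rinses could be an immediate saving.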